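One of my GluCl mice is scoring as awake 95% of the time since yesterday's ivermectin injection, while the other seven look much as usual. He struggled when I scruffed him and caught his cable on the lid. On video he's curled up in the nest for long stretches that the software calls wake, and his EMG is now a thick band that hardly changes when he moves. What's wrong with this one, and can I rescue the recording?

He most likely damaged an EMG lead or loosened the connector when he caught the cable. The thick band is electrical noise, which the scorer reads as muscle tone and therefore wake. He is probably sleeping in that nest.

First check that he rouses, walks and eats normally and that the headcap is firm. A loose cap, tremor or unsteadiness needs the vet today. Then look for a 50 or 60 Hz peak in the EMG, reseat the plug, and try a known good cable and preamplifier. If the noise clears, the fault was external. If it stays, it is probably a broken implant wire or pin, and if one EMG lead survives, you may be able to record it against the reference.

The recording is probably rescuable if the EEG is clean. Try a notch filter on a copy, but trust the result only if movement bursts reappear. Otherwise, drop the EMG and hand-score from EEG and video. Stillness with large slow waves identifies NREM well. Sustained theta following NREM suggests REM, though less reliably.

Test that method on his baseline with the EMG hidden, and score all his sessions the same way. If REM agrees poorly, report only wake and NREM. If the EEG is also corrupted, exclude the session and repeat after repair and two weeks' washout.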